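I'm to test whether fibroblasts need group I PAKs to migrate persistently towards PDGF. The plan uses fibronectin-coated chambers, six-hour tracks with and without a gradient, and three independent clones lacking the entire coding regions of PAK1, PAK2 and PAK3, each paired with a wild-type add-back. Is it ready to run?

Clonal quirks are the obvious worry, but independent clones and add-backs cover them.

I'm disabling an enzyme that also binds partners, and an idle enzyme can keep assembling them and signal too much. In fibroblasts, inactive PAK appears to overdrive PI3K this way, so different inhibitors and kinase-dead mutants can agree misleadingly. Labs differ on this, so with those tools I'd check phospho-AKT and cortactin rings, then see whether the defect survived PI3K co-inhibition.

But that route needs PAK protein to serve as the scaffold, and cells without the coding regions can't make even a fragment. There's no reason to add a PI3K arm. I'll run the plan as written, subtract persistence without the gradient from persistence with it, and compare each clone with its add-back.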